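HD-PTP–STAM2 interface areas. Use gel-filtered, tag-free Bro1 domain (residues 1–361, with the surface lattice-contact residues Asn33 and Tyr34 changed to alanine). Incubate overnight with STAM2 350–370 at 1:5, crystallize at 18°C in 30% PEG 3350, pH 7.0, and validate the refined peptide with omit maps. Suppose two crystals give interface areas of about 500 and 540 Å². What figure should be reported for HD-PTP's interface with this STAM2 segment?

Let's start with what we have crystallized, which is a double mutant of the Bro1 domain bound to a short peptide. Could changing Asn33 and Tyr34 alter the interface we want to measure? It would if those side chains touched STAM2 or supported its binding site, since losing a contacting tyrosine could remove tens of square ångströms. But they are surface lattice-contact residues near the N terminus, whereas STAM2 binds the hydrophobic pocket on the concave face, the region also used by CHMP4. We would expect the substitutions to change how molecules pack, with little effect on that pocket, and we can confirm the separation directly in our model.

Next, could we be measuring a packing contact or a poorly defined peptide? Fivefold excess peptide at crystallization concentrations favours occupancy, and the omit maps tell us which residues are really there. Roughly 500 Å² is also reasonable for a short helix lying in a groove. Neighbouring molecules could nudge its ends, but to change our answer they would have to rearrange a substantial part of the peptide, and nothing here suggests that. We simply exclude symmetry contacts from the calculation.

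Finally, does the 40 Å² difference need a special explanation? It is about 8% of the mean, which one extra ordered terminal residue or a couple of side-chain conformations could supply. The two crystals therefore agree about as well as we should expect.

So we report an interface area of about 520 Å², giving 500 and 540 Å² as the individual values. We state the program, the modelled peptide residues and the N33A/Y34A construct, along with the area convention. If these are the usual interface areas, defined as half the accessible surface lost on binding, the total buried across both partners is about 1,040 Å².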